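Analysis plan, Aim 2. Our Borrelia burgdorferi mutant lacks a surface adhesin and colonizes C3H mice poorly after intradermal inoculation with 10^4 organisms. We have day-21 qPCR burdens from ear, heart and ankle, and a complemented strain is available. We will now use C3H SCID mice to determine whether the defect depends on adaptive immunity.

Dose selection will precede the main comparison. We will pilot parent and mutant in SCID mice at both 10^4 and 10^3, because a permissive host may let a poor colonizer catch up at the usual dose. Evidence for this effect is limited, so our pilot will decide the dose.

We will select a dose at which the strains separate and the parent infects reliably, well above the detection limit. Confirmation will use about ten fresh mice per group, including the complemented strain, with both hosts receiving the same doses.

For each tissue, the gap will be mean log10 parent burden minus mean log10 mutant burden, treated as a lower bound if the mutant is undetectable. We will test the strain-by-host interaction at each dose. Normal mice will also provide day-three inoculation-site burdens and day-21 serology to assess establishment.

A SCID gap will indicate a function independent of adaptive immunity, without excluding additional evasion. Equality at 10^4 alone will be considered inconclusive. Every dose will be reported, even if none separates the strains.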